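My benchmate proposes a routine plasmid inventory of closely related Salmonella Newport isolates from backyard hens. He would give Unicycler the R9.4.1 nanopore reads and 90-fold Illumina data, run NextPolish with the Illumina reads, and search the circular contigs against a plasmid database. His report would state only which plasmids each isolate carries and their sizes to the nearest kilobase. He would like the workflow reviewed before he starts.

Going directly from Unicycler to NextPolish is the customary route, and its weakness is that it leaves avoidable base errors. In closely related Salmonella Newport with R9.4.1 and deep Illumina reads, a few dozen remain in the reliably scorable parts of each genome. Inserting one pass of medaka, which corrects the sequence using nanopore reads, before NextPolish cuts that to a handful, although medaka's own output is worse than its input. That gain matters to someone counting single-base differences between isolates.

His report, however, lists plasmids and their approximate sizes. Whether a plasmid is recovered depends on the DNA preparation, the reads and the assembler. Medaka makes only small edits within contigs that already exist, so it would not recover a missing plasmid or turn one plasmid into another. A database match extending over hundreds or thousands of bases also survives the odd wrong letter.

I approve the workflow as written. He should assemble, run NextPolish and compile the inventory without adding medaka.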